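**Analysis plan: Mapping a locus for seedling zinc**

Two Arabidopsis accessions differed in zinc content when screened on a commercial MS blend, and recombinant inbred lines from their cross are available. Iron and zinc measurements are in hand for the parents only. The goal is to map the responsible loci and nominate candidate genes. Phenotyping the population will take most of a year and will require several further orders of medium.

Mapping will wait until the parental difference is checked on MS prepared salt by salt. Commercial blends sometimes depart from the formula by including citrate, which at 50 µM can diminish seedling iron and generate genotype differences in zinc. Buying a single lot would leave any such dependence hidden.

Whether these accessions respond is unknown. Both will therefore receive 0, 50 and 100 µM citrate as separate treatments, with pH and harvest age fixed. If accession and citrate interact, the population will be scored with and without citrate, and loci whose effects depend on it will be labelled conditional.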